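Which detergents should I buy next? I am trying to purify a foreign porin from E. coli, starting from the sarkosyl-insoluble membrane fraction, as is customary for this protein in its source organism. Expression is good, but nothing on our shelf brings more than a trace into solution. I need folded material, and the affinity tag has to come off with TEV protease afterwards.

Extract total membranes that have never touched sarkosyl. The pretreatment can render a recombinant porin insoluble even when it suits the source organism, so more detergents on that pellet may get you nowhere. Try 5% Elugent and 1% SB3-14 separately, overnight at 4 °C, then centrifuge for an hour at 100,000 × g. Many porins tolerate sarkosyl, so run pretreated portions alongside and blot equal proportions of washes, extracts and pellets. Draw no conclusion about misfolding before then. Confirm that TEV cuts in whichever detergent you choose, as it can be inactive in SB3-14.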